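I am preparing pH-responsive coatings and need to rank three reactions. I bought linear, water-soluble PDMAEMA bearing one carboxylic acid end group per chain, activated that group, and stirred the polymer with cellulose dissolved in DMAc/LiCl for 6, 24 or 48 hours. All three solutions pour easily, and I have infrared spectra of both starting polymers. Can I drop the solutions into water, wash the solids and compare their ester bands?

Precipitating the whole mixture has one major weakness, which is that any crosslinked PDMAEMA stays with the cellulose and reads as graft. That arises when monomer is polymerized alongside a divinyl compound. Your ready-made chains have a single reactive end and cannot build such a network, so follow your plan.

Give each precipitate about five days in deionized water, replacing it at two-day intervals to extract uncoupled polymer. After vacuum-drying to a steady weight, rank the reactions by their 1724/897 cm⁻¹ intensity ratios, which measure retained PDMAEMA relative to cellulose.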